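A procedure that recovers some sequences badly makes them look absent, however hard it is run. Bacterial genomes assembled from short unpaired reads illustrate this. They can be almost full length yet lack many of their transfer RNA genes, which cluster in repeats that the reads cannot span. Longer reads help, but extra depth does not.

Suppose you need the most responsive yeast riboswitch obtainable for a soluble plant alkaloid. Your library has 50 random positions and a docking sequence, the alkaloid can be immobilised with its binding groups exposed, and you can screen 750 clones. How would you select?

Capture-SELEX would also impose a sequence-dependent hurdle, and whatever fails it drops from view. The pattern matches, though the mechanism differs.

| Assembly | Capture-SELEX |
|---|---|
| Reads must span repeats | RNA must pair with an oligonucleotide |
| Clustered genes vanish | RNAs with buried docking sequences vanish |
| Length looks satisfactory | Median regulation looks satisfactory |

You could therefore underestimate the best regulation available, since the washed-out aptamers sometimes include the top switch. Alongside seven capture rounds, run about ten column rounds, which require no docking. Wash with twelve column volumes and elute with roughly 500 µM alkaloid. Columns do not reward switching, so expect mostly inactive clones, and search several hundred from the late pools for the rare exception.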